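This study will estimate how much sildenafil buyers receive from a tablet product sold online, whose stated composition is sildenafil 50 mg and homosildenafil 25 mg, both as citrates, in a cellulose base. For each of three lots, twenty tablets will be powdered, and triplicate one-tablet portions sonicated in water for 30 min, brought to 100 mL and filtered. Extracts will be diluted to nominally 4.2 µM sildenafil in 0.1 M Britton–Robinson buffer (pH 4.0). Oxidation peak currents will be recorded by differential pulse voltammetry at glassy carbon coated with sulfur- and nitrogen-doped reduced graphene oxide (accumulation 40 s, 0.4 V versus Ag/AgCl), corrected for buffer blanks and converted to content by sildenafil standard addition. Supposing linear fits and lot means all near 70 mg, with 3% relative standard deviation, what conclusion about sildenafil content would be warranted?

Voltammetry distinguishes compounds by the potential at which they oxidise, and anything reacting at the same potential adds to the same peak. Sildenafil's oxidation is generally assigned to its piperazine ring. Standard addition corrects for a matrix that changes the current per unit of sildenafil, for example by partly blocking the surface, but it counts any overlapping current from the sample as sildenafil. A buffer blank does not remove that current either.

The reading therefore depends on what else reaches the cell. Cellulose is filtered out, and a few micromolar citrate is negligible in 0.1 M buffer. Homosildenafil, however, differs only in carrying an ethyl instead of a methyl group on the piperazine. It should dissolve, accumulate and oxidise much as sildenafil does, giving one unresolved peak, and at the stated composition it will be present at about 2 µM alongside 4.2 µM sildenafil.

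Assuming similar molar responses, a correctly labelled tablet would read as roughly 50 plus 24, or 74 mg. Means near 70 mg are thus compatible with the label, but also with many other proportions of the two drugs. Linear fits, 3% relative standard deviation and agreement between lots would be expected in any of these cases and say nothing about selectivity.

The result will be reported only as a combined response of about 70 mg sildenafil equivalents per tablet. It will neither establish a 40% sildenafil excess nor confirm the stated 50 mg. Subtracting the declared homosildenafil would not help, since its actual amount and response are unverified. To determine how much sildenafil buyers receive, the extracts will need to be separated by HPLC with UV or mass spectrometric detection and quantified against standards of both compounds.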